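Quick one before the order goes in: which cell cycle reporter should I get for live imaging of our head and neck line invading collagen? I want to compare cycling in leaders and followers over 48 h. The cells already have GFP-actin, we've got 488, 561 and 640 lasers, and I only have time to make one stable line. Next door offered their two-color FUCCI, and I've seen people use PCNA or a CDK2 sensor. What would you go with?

I'd order red PCNA, such as mRuby-PCNA or mCherry-PCNA, in a lentiviral vector. It uses your 561 line, marks nuclei for tracking, and gives you phase lengths from one color: foci mark S phase, with G1 and G2 assigned from each cell's history. Standard FUCCI has a green half that overlaps your GFP-actin, and it pools S with G2.

1. Choose an N-terminal tag and a selection marker your cells don't already carry. Sort a pool with low to moderate expression, since excess PCNA hides the foci.
2. Start with a 40x water objective, 1.5 to 2 µm steps and a stack every 15 minutes.
3. Before the full experiment, confirm that you can see foci at your working depth, check them against a 30 minute EdU pulse, and make sure invasion matches the parental line.
4. Record each cell's position throughout, and score S, G2 and divisions separately. Cells can replicate as followers and drift tipward in G2, so S phase alone may understate leader divisions. This may not hold in your line, so check by tracing divisions backward.

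If you need low magnification or deep imaging, a single-vector red and far-red FUCCI is better because it doesn't depend on resolving foci, though far-red proteins are dimmer. Ask next door which colors theirs uses, in case it's that kind. You'd then need endpoint EdU and cyclin B1 staining to separate S from G2.

The CDK2 sensor wins if your main question is quiescence versus commitment after mitosis, but its cytoplasm-to-nucleus ratio is hard to measure in packed strands and usually needs a separate nuclear marker.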